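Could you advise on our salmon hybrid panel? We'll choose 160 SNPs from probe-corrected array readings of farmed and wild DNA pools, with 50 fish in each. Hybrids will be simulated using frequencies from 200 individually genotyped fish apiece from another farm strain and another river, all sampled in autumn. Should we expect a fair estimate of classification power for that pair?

The usual concern is that markers shine in the populations used to pick them, but you are evaluating yours elsewhere.

Pools also prompt me to ask whether discovery and validation rely on the same reading, since a distortion would then endorse itself. Array pools can inflate Fst, possibly by scoring rare alleles as absent, and further pools would support the same exaggerated power.

That requires pooled frequencies to enter the simulation, and none of yours do. Your pools only nominate markers. One that falsely looks fixed will be judged on the alleles counted in separate fish. Expect a fair estimate, within ordinary sampling error, and simulate from those frequencies as they stand, without shifting the populations together.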